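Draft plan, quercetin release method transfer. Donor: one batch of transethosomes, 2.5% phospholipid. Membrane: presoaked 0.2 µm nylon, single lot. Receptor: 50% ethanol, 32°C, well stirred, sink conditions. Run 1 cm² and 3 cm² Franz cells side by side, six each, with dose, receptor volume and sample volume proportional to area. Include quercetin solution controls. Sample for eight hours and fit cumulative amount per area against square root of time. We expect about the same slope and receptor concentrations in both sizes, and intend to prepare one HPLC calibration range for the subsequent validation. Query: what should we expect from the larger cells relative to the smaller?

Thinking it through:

Receptor concentration equals the amount released per area, multiplied by area and divided by receptor volume. Because dose and volume both scale with area, the larger cells have the same donor depth and the same receptor volume per square centimetre. Proportional sampling also removes the same fraction each time, so depletion and dilution should follow the same course.

Nylon can bind polyphenols such as quercetin, which could delay or reduce its appearance. With one membrane lot and equal dose per area, however, binding capacity per dose is essentially matched. The clamped rim may not scale exactly, but that should be a small effect, and the solution controls would reveal a loss that depended on cell size.

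Ethanol at 50% can diffuse back into the donor and loosen or disrupt the vesicles, which solution controls would not detect. That limits what the slope says about intact transethosomes, yet ethanol entry per donor volume should be the same in both sizes, so the comparison survives. The same holds for any small vesicles passing through the 0.2 µm pores. Stirring does not scale automatically, but with well mixed receptors under sink conditions, modest boundary layer differences should matter little beside the resistance of the formulation and membrane.

The larger cells should therefore release about three times the total mass, with about the same cumulative amount per area, the same slope against the square root of time and the same receptor concentrations. Any early lag or late flattening should appear in both. This expectation is fairly secure, and the comparison can go ahead as drafted with one HPLC calibration range.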